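Something switched off often stays active enough to matter. Plant cells given a hormone-responsive luciferase plasmid make some of this light-producing enzyme without hormone. After an overnight rest, the background hides most of the response, probably because enzyme has accumulated.

Likewise, disabling mutants of ORAI calcium channels can flatten a standard calcium entry assay while cells continue to produce calcium spikes, probably fed by an undetected trickle. In both cases, the assumed zero is really above zero.

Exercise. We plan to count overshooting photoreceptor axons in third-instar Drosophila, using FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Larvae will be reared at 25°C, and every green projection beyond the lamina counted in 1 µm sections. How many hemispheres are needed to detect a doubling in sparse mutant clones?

Solution. Any calculation from these counts assumes that repressed cells contribute nothing. Whatever escapes repression raises the baseline, as the unstimulated plasmid and disabled channel do. Here Gal80 supplies the supposed zero, and one false projection per hemisphere would turn a true change from one to two into a change from two to three. Replication cannot remove that bias.

That projection is known: Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80, for unknown reasons. Even clone-free preparations should show one bundle running through the optic stalk into the brain. Learn it in unshocked larvae of the full genotype, exclude it, and count only axons traceable to green disc cell bodies. Calculate sample size from pilot counts scored that way.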